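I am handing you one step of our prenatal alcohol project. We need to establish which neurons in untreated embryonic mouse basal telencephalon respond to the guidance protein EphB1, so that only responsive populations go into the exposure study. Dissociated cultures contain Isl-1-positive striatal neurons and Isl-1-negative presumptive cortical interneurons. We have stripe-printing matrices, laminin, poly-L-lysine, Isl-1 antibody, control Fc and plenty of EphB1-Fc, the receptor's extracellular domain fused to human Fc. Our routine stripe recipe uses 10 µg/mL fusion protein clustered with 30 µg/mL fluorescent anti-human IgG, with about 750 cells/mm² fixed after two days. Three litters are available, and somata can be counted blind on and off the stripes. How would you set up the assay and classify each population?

Let's work backwards from the decision, because a population we call unresponsive gets dropped for good. EphB1-Fc would act through ephrin-B reverse signalling, and fewer somata on its stripes would suggest repulsion. Could the Fc, the clustering antibody or the printing itself cause that? They could, but matched control Fc stripes cover all three. Blind counting covers our bias, and staining both populations in the same culture removes most differences in handling.

Now suppose one population ends up evenly spread. It might ignore EphB1, but we would get the same picture if our routine 10 µg/mL were simply too weak for this protein. A response in the other population would not settle that, since their thresholds could differ. We have plenty of protein, so this is easy to test.

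An even spread could also come from cells that respond by stopping. They land at random, and if EphB1 immobilises them while those between stripes travel little, the counts barely change. If they travel further, they become trapped on the stripes and look attracted. My recollection of this system is that EphB1 repels cortical interneurons but can arrest Isl-1-positive striatal neurons, so I take this risk seriously. Fixed counts alone cannot distinguish these behaviours.

I would therefore print stripes at 10 and 50 µg/mL, keeping your clustering ratio and matching control Fc at each dose, with equal laminin and poly-L-lysine across the lanes. Keep your density and two-day endpoint. Before fixation, image marked fields repeatedly over several hours, then stain for Isl-1 and match the tracks to cell identities. Run every condition from each litter, treating litters as the replicates.

Call a population repelled if it avoids EphB1 relative to Fc, attracted if it preferentially enters the stripes, and arrested if living cells slow or stop on them, whatever the final distribution. I expect the Isl-1-negative cells to be repelled and, less confidently, the Isl-1-positive cells to stop. Either counts as responsive, so exclude a population only if both position and movement match Fc controls at both doses in all three litters.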